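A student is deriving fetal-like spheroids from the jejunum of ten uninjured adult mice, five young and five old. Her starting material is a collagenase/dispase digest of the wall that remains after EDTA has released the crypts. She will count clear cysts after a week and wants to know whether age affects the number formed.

Mixing the digest into Matrigel is customary, but leaves roughly two-thirds of mice without spheroids, which could masquerade as an age effect. A count requires cells both to be present and to start growing. Starting appears to depend on surface attachment, perhaps because spreading mimics injury, though that is unproven. Cells suspended in gel miss this step, even over an underlay. Therefore, seed them in liquid EGF/Noggin/R-spondin medium onto set Matrigel, allow one hour at 37°C, remove the liquid, and only then cover with more gel. Most or all mice should yield.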